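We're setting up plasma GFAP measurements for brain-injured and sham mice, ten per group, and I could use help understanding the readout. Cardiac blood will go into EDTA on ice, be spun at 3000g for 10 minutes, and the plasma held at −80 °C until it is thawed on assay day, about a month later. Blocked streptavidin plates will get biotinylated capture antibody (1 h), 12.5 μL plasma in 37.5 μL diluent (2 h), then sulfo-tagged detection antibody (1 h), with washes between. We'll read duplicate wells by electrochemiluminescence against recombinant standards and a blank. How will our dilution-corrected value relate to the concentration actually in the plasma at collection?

I'm thinking first about what the calibration assumes, which is that plasma GFAP binds the antibodies as the recombinant standard does. Many GFAP assays were developed for human samples, and circulating GFAP includes fragments. The protein is well conserved, though, so with a mouse-reactive pair I would expect at most a fairly consistent scale difference. Fourfold dilution reduces plasma interference, and washing before detection largely removes the risk of a high-dose hook.

Could freezing change what the antibodies recognize? Repeated cycles might, but these samples get prompt cold handling, one month at −80 °C and a single thaw. GFAP immunoreactivity is robust under those conditions, so any loss should be comparable to ordinary assay variation.

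I would therefore expect the interpolated value multiplied by four, since 12.5 μL becomes 50 μL, to be a good estimate of the concentration at collection, expressed as equivalents of your recombinant standard. That factor assumes the curve uses the standards' in-well concentrations. Spike recovery and serial dilution of an injured sample would show any residual plasma bias. Some shams may fall below the quantification limit and should be reported that way, rather than as zero.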